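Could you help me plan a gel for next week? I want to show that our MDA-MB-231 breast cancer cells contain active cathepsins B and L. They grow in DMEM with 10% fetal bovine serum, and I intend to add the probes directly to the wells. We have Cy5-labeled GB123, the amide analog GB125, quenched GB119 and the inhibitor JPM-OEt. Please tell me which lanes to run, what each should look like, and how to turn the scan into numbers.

Fluorescent bands in this experiment arise in two ways. Active cathepsins react with the probe's acyloxymethylketone warhead and become covalently tagged. Separately, non-quenched Cy5 probes label albumin from the serum without needing a warhead, and that signal also survives SDS-PAGE. Your GB125 lane is therefore unlikely to be empty, even with perfectly good reagents.

1. Set up paired wells for each of the three probes, plus a well that receives only vehicle.
2. Pretreat one well of each pair with 50 µM JPM-OEt and the other with 0.1% DMSO for one hour. The inhibitor asks whether a band needs protease activity, whereas GB125 asks whether it needs the warhead.
3. Add 1 µM probe for four hours as a starting condition.
4. Wash and lyse the cells, load equal protein, and scan the entire gel for Cy5.
5. Compare the lanes with these expectations. Vehicle should be essentially blank. GB123 should give cathepsins B and L at about 24–35 kDa and strong albumin near 66 kDa. JPM-OEt should remove most of the cathepsin signal and leave albumin. **GB125 should give the strong 66 kDa band without cathepsins.** GB119 should give mainly cathepsin L and only faint albumin, apparently because albumin does not release its quencher.
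6. Accept a band as cathepsin activity only when JPM-OEt suppresses it and GB125 fails to label it. If GB125 marks anything of cathepsin size, investigate first.
7. Measure each accepted band separately and subtract local background. A lane total would include albumin, inflating activity and making inhibition look weaker. Measure albumin too, since its share has no established value.

Keep GB123 as your main probe, because GB119 may miss cathepsin B. The albumin pattern rests on limited, qualitative evidence, so let your own GB125 lane confirm it. You could also run probe incubated in complete medium without cells, a sensible but unvalidated check of the band's source.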